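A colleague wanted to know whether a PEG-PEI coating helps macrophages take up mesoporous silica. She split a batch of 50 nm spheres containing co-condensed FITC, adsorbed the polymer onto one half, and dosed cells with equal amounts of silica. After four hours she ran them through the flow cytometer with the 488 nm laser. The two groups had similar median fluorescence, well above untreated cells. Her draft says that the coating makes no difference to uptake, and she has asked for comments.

The conclusion assumes that both particles are equally bright. Adsorbed PEG-PEI can dim them roughly 5- to 20-fold in neutral buffer, even though a positive surface might suggest brightening. Similar cellular signals could therefore conceal very different uptake.

That range rests on little evidence, so she should measure her own batch. She needs to put bare particles through the same incubation and washes, then read both formulations at equal silica concentration and one gain. Relative brightness is R = (coated − blank)/(bare − blank).

She should not divide the cytometry values by R, because intracellular pH changes fluorescein's brightness again. The uptake claim needs a pH-insensitive label or a label-free method.

To quantify particles remaining in the medium, she should add NaOH to 1 M, rock overnight to dissolve the silica, and read at about 490 nm excitation and 520 nm emission. Each formulation needs standards made from its own dosing suspension in that medium and digested alongside. Concentration is then (signal − blank)/slope, although any leaked dye also counts.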